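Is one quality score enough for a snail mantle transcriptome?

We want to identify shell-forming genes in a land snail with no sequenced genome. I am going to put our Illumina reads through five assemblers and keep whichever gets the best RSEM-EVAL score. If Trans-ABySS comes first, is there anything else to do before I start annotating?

Yes, run TransRate too. In model animals and plants at mostly default settings, it ranks assemblers nearly backwards from RSEM-EVAL on average, so the score largely picks the winner. RSEM-EVAL goes for complete assemblies, even heavily duplicated ones, and TransRate goes for lean ones, even fragmented ones.

Why? Probably because RSEM-EVAL rewards completeness and charges much less for redundancy than TransRate does. Your decision doesn't depend on that explanation being right, since you can measure both properties yourself.

Experience differs between labs, and the pattern isn't established for non-model species like yours, so test it. Give both scorers the same reads and contigs filtered at one length, say 200 bases, and see whether either winner sinks in the other ranking.

Compare redundancy using duplicated BUSCOs (genes expected in single copy) and TransRate's uncovered-base fraction. For recovery without a genome, first try counting complete BUSCOs and known mollusc proteins nearly spanned by one contig. If the rankings clash, make the least redundant of your most complete assemblies the first one you try annotating.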